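A microscopist would naturally assume that collagen IV antibody outlines every brain vessel. Yet in fixed rat brain, the stretches most thickly wrapped by astrocytes often stain poorly, possibly because antibody cannot get in.

Similarly, a DNA-removal column can leave bacterial DNA in sputum RNA, probably because tough bacteria stay closed and never release it for capture. In both cases, a sound procedure seems to fail where something must cross a barrier.

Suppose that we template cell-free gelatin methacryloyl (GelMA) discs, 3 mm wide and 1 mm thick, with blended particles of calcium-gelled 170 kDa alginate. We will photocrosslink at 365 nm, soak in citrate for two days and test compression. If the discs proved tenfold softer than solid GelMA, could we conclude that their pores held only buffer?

Removal here depends on a large molecule crossing its surroundings. Such traffic can stall even when the chemistry works. The GelMA corresponds to the bacterial wall, and alginate to the DNA. Citrate takes away the calcium, but the network probably retains long chains. Partly leached gels are also soft, so we could wrongly call occupied pores empty.

Dissolved alginate has not necessarily left, and 170 kDa material can remain after two days. Bacteria can be smashed, but the scaffold must survive, so shorten the chains instead. Stir 20 mg/mL alginate, covered, at 80 °C for three days to reach about 16 kDa, dialyze at 3.5 kDa and freeze-dry before making particles. Leach for 48 hours at 37 °C in 55 mM citrate in phosphate-buffered saline. Results differ between laboratories, so image disc centers before and after leaching, using fluorescein-labeled alginate of both lengths.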